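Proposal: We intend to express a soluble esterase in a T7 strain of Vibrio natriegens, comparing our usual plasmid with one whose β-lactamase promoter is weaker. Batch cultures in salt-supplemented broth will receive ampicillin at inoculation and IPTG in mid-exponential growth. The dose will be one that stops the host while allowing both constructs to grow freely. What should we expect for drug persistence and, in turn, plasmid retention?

Review: Many readers will fear that the weaker marker cannot protect its carriers, but your choice of dose takes care of that.

I paused instead at "in turn", which arranges two results of one modification into a chain. Effects with a common origin appear together whether or not either produces the other, so a prediction can come true while its explanation is false.

The weaker promoter should leave ampicillin around for longer. It also gives carriers less protein to make, which could slow their displacement by plasmid-free cells. If retention rises, you would assign the whole rise to the drug, and might wrongly decide that the vector is useless for antibiotic-free work.

In induced E. coli T7 cultures, reducing β-lactamase translation delays plasmid loss just as well without ampicillin. Lower burden is the likelier reason, though it is unproven. You have a different host and are altering the promoter, so I suspect, but cannot promise, a longer-lived drug and a retention gain that owes little to it.

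Before attributing anything to selection, add ampicillin-free flasks of both constructs, and run induced and uninduced cultures in each medium. Take selective and plain plate counts at induction and frequently afterwards, since by morning both cultures may be overrun. If selection contributes, the new plasmid's lead should narrow without the drug. If the lead is unchanged, describe it as independent of selection and offer burden as your hypothesis.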